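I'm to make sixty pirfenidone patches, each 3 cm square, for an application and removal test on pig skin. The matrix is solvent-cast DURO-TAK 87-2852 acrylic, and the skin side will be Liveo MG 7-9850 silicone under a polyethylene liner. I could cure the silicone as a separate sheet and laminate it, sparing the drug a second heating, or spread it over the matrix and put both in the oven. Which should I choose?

Either route creates a boundary that will be tugged long after I've finished making it. Something can sit securely all through preparation and still come away at the first real force. I'm reminded of freezing aphids on leaves to see where they feed: the insect grips well enough until liquid nitrogen is poured on it, and then tends to be swept off, mouthparts and all.

My force is the hand removing the patch, and what might be dislodged is the silicone. I couldn't tell from the aphid which route holds better, but for this pair of materials lamination is known to bond poorly. Probably the set gel treats acrylic as one more surface to release from, whereas liquid wets it before crosslinking. I could end up with sixty tidy patches that leave their adhesive on the skin, all to protect a drug that tolerates the cure.

So I'll cure the silicone on the matrix. First I'll dry a uniform acrylic film for an hour at 80 °C and verify less than 1% solvent, because leftover solvent can spoil the cure. Then I'll coat the degassed 1:1 mixture at 15–20 mg/cm², well clear of the marginal 10, and give it 10 minutes at 100 °C. I'll press down and peel a few offcuts before cutting the sixty.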